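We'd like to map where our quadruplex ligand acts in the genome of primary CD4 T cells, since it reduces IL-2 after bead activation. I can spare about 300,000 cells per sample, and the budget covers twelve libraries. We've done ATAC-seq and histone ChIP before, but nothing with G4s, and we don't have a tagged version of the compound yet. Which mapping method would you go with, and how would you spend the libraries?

I'd use BG4 CUT&Tag, comparing vehicle with ligand. It works with about 100,000 cells, needs no tagged compound and builds on your ATAC experience, whereas BG4 ChIP usually takes millions of cells. It shows where G4 signal changes with treatment, which gives you candidate sites rather than proof of binding.

I'd spend all twelve libraries on activated cells:

- Eight go to BG4 in four donors, each with vehicle and ligand, because pairing helps you see modest changes through donor variation.
- Two are controls without BG4, one per treatment, because Tn5 favours the open promoters where G4s also sit.
- Two are ATAC libraries from one of those donor pairs, as a rough check on whether the ligand simply blocks chromatin opening.

Before committing them, stain resting and activated cells with BG4, with and without ligand. In macrophages, LPS activation can erase pyridostatin's BG4 rise while cytokines stay suppressed. T cells may differ, but if your rise appears only at rest, map resting cells instead.

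Pretreat as in your IL-2 assay and harvest four to six hours after activation, before proliferation complicates things. Remove the activation beads before adding concanavalin A beads, since both are magnetic. Use spare cells for IL2 qPCR, CD69 and viability.

BG4 is usually a FLAG-tagged single-chain antibody, so you need anti-FLAG and a secondary before protein A-Tn5. Keep 300 mM NaCl during transposome binding, washes and tagmentation to limit accessibility bias, and aim for 10 to 20 million read pairs per library. Titrate BG4 on spare cells first, checking yield against the control and qPCR enrichment at known G4 promoters such as MYC. Add a constant spike-in of Drosophila cells, since depth normalisation can erase a global increase.

Analyse with donor as a blocking factor and prioritise changed peaks containing G4 motifs. Look beyond IL2 itself, as the target could lie upstream in TCR or CD28 signalling.

Once you have a biotinylated derivative that still suppresses IL-2, Chem-map is the better method for direct binding, with excess untagged compound as a competition control. If your ligand causes DNA damage, as pyridostatin does, gamma-H2AX CUT&Tag is another option that needs no tag, though its resolution is much coarser.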